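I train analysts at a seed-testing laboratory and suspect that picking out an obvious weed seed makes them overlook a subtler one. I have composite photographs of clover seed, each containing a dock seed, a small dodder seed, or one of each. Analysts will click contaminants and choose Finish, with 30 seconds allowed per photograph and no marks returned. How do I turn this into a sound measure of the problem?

First, make sure analysts believe a photograph could be free of weeds. Tell them, "Samples hold up to two weed seeds, and some hold none. Mark whatever you find and choose Finish." Add pure clover photographs to make that true, let Finish accept an unmarked sample, and avoid calling the set "contaminated samples" in your invitation.

Simply describing your present set as having one or two weeds would distort the measure. Analysts would refuse to give up before locating one seed, but would have no extra reason to pursue another. They would score better on lone seeds and about the same on pairs. Because pairs are judged against lone seeds, the problem would look larger although performance on pairs was no worse.

Second, match the pictures. From each two-weed photograph, make one version with clover replacing the dock and another with clover replacing the dodder. Distribute related versions across blocks.

Third, work out the subsequent search miss score for every analyst: P(dock found alone) × P(dodder found alone) − P(both found together). This is the shortfall from independent detection.

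Fourth, try the test on a few colleagues. On one-weed photographs, compare total viewing time for misses and hits, counting expired trials as 30 seconds. Roughly equal times are reassuring. Misses that mostly exhaust the clock, especially alongside stray clicks on clover, suggest that people still feel obliged to find something. In that case, rework the briefing and controls. This check matters because support for the wording advice is limited and comes from artificial search displays.

Finally, record the briefing word for word and present lone-seed and paired-seed accuracy beside the score. If trainees and senior staff differ, see which part differs before concluding that either group overlooks more second seeds. No briefing is free of expectations. Should you later model a job where a contaminant really is guaranteed, keep that guarantee and apply the result only to that job.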